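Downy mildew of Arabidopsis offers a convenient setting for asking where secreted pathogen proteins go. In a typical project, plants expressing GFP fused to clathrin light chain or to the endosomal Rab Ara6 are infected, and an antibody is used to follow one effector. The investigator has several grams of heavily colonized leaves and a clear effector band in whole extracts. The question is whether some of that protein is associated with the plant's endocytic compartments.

Begin immunopurification with the material that sediments at 30,000 × g. The small size of coated vesicles suggests a harder spin, but plant clathrin persists as far as the early endosome. This probably explains why effectors can co-purify well from the slower pellet and poorly from the faster one.

Grind the leaves in detergent-free buffer and remove debris. Collect a 30,000 × g pellet, followed by a 100,000 × g pellet from the remaining liquid. Resuspend each in the same buffer, incubate with its own anti-GFP beads, wash and elute.

The preference comes from limited, qualitative evidence in blight-infected Nicotiana, so verify it for downy mildew. Load eluates representing equal leaf mass, and assess both total effector and effector divided by captured bait. Crude pellets cannot decide the matter, because each may contain both proteins. Endosomal markers can likewise appear in both eluates.

A sound preparation loses Golgi, chloroplast and endoplasmic reticulum markers during capture, together with secreted proteins that remain extracellular. Showing that the effector lies inside the compartments takes further evidence, such as protease protection.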